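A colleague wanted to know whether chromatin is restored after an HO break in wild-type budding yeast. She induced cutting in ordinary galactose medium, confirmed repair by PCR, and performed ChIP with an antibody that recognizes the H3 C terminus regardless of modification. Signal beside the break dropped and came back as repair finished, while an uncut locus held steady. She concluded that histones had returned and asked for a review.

Her conclusion stands. Trouble arises in these time courses when the readout is H3K56ac, which sirtuins seem to remove almost as soon as it arrives. Seeing that mark rise calls for nicotinamide and closely timed samples. Her antibody, though, binds H3 whether or not K56 is acetylated, so deacetylation cannot hide anything she is measuring. She should plot H3 IP/input against time for both loci, relative to the precut values, and report the loss and recovery as reassembly. There is no need to repeat the work with an inhibitor.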